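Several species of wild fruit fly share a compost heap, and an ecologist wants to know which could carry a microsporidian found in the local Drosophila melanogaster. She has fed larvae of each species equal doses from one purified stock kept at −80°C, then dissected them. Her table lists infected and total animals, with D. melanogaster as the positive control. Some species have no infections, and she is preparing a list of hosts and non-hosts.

Consider a simple model in which each of D spores independently establishes infection with probability s when fresh. Storage multiplies that probability by a factor f. The infected fraction is then P = 1 − exp(−Dsf).

In a permissive host, Ds can be so large that P stays near one despite a steep fall in f. In a marginal host, P is approximately Dsf, so it falls with f and may become undetectable. A passing control therefore cannot show that a zero reflects resistance.

To separate s from f, remove storage from the experiment. Have larvae ready, purify spores from live infected flies, and feed them that day, never frozen. Retest every negative species at equal doses alongside permissive and spore-free controls. Existing positives stand. If none of n animals is infected, report no infection detected, with a 95% upper bound of about 3/n for that inoculum.

The model is illustrative, and the supporting evidence is slight and comes from nematodes. Check it in flies by testing one preparation before and after storage, at the same dose, in the least susceptible host it infects when fresh.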